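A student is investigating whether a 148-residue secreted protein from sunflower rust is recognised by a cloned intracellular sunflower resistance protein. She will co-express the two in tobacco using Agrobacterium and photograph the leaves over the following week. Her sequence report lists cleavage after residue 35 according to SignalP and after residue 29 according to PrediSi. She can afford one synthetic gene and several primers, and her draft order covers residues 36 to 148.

Question 1. What should she order, and why?

She should order the spliced coding sequence for all 148 residues, plus the stop codon. Her draft stakes everything on a boundary that is doubtful on two counts: the programs differ, and 35 is above the rule-of-thumb limit of about 30. A protein cut there might go undetected although one just four residues longer would cause strong necrosis, because those residues may matter for stability or recognition. Nor can she rely solely on the intact protein, since some effectors give a response only without their signal peptide. The complete gene lets her make every form by PCR.

Question 2. Which constructs should she build?

She needs the intact protein, both predicted mature forms, and shorter deletions starting near 20 and about five residues apart. Removing 0, 20, 25, 29 and 35 residues achieves this. For a deletion of k residues, she adds a start codon ahead of coding nucleotide 3k + 1 and amplifies through the natural stop. Her four truncations thus begin at nucleotides 61, 76, 88 and 106. If she can manage only two constructs, the intact protein and the 25-residue deletion are a sensible pair.

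Question 3. How should she run and interpret the assay?

Every insert goes into the same vector and is infiltrated with and without the resistance gene, next to a pair known to react. Repeatable necrosis seen only with the resistance gene supports recognition, even if other inserts do nothing. Should the intact protein outperform the 35-residue deletion, she should suspect excessive trimming, although this would not locate the natural cleavage site. If everything is negative, she should try resistant and susceptible sunflower lines where possible, as tobacco can miss weak responses. Too few effectors have been examined to tell her in advance which form will work.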